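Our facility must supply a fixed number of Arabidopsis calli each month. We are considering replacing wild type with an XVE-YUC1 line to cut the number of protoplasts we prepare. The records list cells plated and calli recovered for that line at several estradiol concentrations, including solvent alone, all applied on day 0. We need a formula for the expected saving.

Let W(d,t) be wild-type calli per protoplast at dose d, applied at time t. The transgene multiplies this by f(x), where x is its expression. Expression comprises leakage L plus an induced amount I(d,t), so the line yields

T(d,t) = W(d,t) × f(L + I(d,t)).

If estradiol itself has no effect, induced divided by vehicle equals f(L + I)/f(L). This gives the gene's benefit only when f(L) = 1. For a dose-sensitive auxin enzyme, leakage may supply most of the benefit, which the ratio then cancels.

Dividing by identically treated wild type preserves it:

R(d,t) = T(d,t)/W(d,t).

Therefore, measure both genotypes in parallel, untreated and at 0, 0.1, 1 and 5 µM estradiol with matched solvent, across three isolations. Responsiveness can change during culture, so test induction just before the first divisions as well as at plating.

Producing C calli requires C/T protoplasts, a fractional saving of 1 − 1/R over matched wild type. Choose the condition with the highest reproducible T, which may need no estradiol. Leakage varies, so remeasure for each line.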